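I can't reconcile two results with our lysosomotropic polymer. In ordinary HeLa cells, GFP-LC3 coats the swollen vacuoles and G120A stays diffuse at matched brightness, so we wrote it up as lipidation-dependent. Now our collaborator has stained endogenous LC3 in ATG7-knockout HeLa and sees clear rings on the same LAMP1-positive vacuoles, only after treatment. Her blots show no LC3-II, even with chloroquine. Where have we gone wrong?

Both results can be right, but diffuse G120A in ordinary HeLa doesn't establish that recruitment needs lipidation. Those cells still make lipidated LC3, which may outcompete the mutant even at matched brightness. My best bet is that unlipidated LC3 is binding proteins on those vacuoles. ATG7-null cells have no lipidated LC3 or GABARAP to compete for binding sites, accumulate LC3-I and receptors such as p62, and cope poorly with lysosomal damage.

The other main possibility is a staining artifact, since you used GFP and she used antibodies, and the polymer could fluoresce or trap them. Residual ATG7 activity is unlikely given her chloroquine blots, provided polymer-treated cells also lack LC3-II.

The quickest test is to image wild-type GFP-LC3 and G120A live in her knockout and its parental line, with and without polymer, with GFP alone as a control. If both reporters form rings in the treated knockout, lipidation is dispensable, even if G120A stays diffuse in parental cells. Then co-stain for p62 and ubiquitin, and add F52A/L53A to G120A, which should abolish receptor binding. If neither forms rings, check treated cells unstained, with an isotype control, and with a second LC3 antibody. Rings that survive LC3 knockdown are probably nonspecific. If only wild-type forms rings, recheck the knockout for residual lipidation or contaminating ATG7-positive cells.

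For your write-up, say that G120A was not recruited in cells containing endogenous lipidated LC3, and leave the requirement open until that test is done. Add an LC3-II blot after polymer treatment, since normal cells may still mainly use the lipidated form.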